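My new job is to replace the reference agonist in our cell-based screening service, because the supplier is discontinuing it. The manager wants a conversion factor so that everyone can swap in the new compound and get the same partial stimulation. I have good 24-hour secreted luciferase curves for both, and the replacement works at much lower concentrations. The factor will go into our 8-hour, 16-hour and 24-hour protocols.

One factor will serve only if relative potency stays the same across those incubations, and my curves can't tell me that. With a reporter that piles up, a sluggish agonist can look steadily more potent as hours pass. If the replacement is the sluggish one, a conversion taken at 24 hours could badly underdose the shortest protocol.

So I'll titrate both compounds fully at 8, 16 and 24 hours under identical conditions, leaving room for a 100-fold EC50 movement and checking both plateaus. For each duration I'll compute EC50_old / EC50_new, then test across independent runs whether its logarithm changes. To see whether one starts later, I'll follow an upstream signaling marker for several hours at each compound's 24-hour EC80.

If the ratios agree, I can quote one for this window. If they don't, each protocol gets its own. Either way, I'll confirm the working dose against the curve for that duration, since the slopes may differ. Too little is known to predict the drift from compound class, so any new incubation length needs its own check.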